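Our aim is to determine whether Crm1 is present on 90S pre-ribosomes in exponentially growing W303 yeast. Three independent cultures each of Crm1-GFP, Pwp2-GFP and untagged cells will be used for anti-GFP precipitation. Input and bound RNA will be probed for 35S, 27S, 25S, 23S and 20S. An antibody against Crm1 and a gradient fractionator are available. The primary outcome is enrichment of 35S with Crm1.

Binding conditions. All RNA precipitations will use 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, supplemented with protease inhibitors. This choice matters most. Conventional Tris/acetate/magnesium/Triton buffer suits assembly factors but can yield Crm1 with no pre-rRNA above background, producing a false negative. Ran will not be added.

Processing. Cultures will receive 0.1 mg/ml cycloheximide during five minutes of chilling. Cells will be disrupted in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide. Cleared extract (15 A260 units, 250 µl) will be diluted with 500 µl of the phosphate buffer plus RNase inhibitor and brought to 0.2% NP-40 Alternative. Capture on 25 µl of beads will last two hours at 4°C, followed by four washes in phosphate buffer containing 0.2% NP-40. One fifth will go to a bait immunoblot and four fifths to RNA extraction.

Decision rules. The 35S outcome will be scored only when Crm1 enriches the RNAs of its established pre-40S and pre-60S cargoes over untagged samples. Should bait appear without them, we will divide a single extract and compare complete buffer formulations before concluding anything. Specificity requires that Pwp2 recover 35S and 23S while leaving 20S, 27S and 25S at background.

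Confirmation. Extracts will be separated on sucrose gradients containing magnesium. Pwp2 will be purified from the 80–90S fractions under the phosphate conditions and blotted for Crm1, with light fractions as the control.

Limitations. The buffer choice rests on sparse, qualitative evidence, and its mechanism is untested, so no component will be omitted. EDTA permits coprecipitation, but we will draw no conclusions about particle integrity.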